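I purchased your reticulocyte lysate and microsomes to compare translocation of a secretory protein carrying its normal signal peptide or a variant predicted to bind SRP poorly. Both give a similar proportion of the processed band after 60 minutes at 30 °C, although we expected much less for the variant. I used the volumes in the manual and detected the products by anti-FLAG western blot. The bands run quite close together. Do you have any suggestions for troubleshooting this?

The most likely explanation is that the standard conditions are too generous to reveal the difference. With plenty of microsomes and a 60 minute incubation, even a weak signal peptide can be targeted efficiently. Try the recommended microsome volume alongside one half, one quarter and one eighth of it, making up the difference with membrane buffer. Then sample a limiting amount at 10, 20 and 40 minutes, comparing processed product as a fraction of the total on unsaturated blots.

Because the bands are close, first confirm their identity by running each construct without microsomes. A lower band in that lane suggests internal initiation or proteolysis. A longer 15% or Tris-tricine gel should improve separation for a small protein. Also check the FLAG position, as a tag ahead of the signal peptide is lost on cleavage.

The clearest test of translocation is digestion with 0.1 mg/ml proteinase K for 30 minutes on ice, with and without 1% Triton X-100. Translocated protein survives only without detergent. Stop with 5 mM PMSF and transfer straight into boiling sample buffer.

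If the constructs still match, the variant may bind SRP adequately or, particularly if under about 100 residues, enter after translation. To test that, translate without membranes, add cycloheximide, then add microsomes. Preprolactin is a useful SRP-dependent control, and a signal peptide deletion provides the negative.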